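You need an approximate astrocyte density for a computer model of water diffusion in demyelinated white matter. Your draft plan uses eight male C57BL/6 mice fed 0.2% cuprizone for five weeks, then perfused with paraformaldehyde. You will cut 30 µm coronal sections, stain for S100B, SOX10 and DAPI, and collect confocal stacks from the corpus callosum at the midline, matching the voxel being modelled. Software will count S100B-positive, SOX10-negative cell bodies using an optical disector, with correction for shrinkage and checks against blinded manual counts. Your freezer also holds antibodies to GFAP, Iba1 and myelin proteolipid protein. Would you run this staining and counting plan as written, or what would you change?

The required quantity is the number of astrocytes per unit volume of demyelinated midline callosum. An astrocyte contributes to it only if it survives processing, carries the marker, passes the exclusion rule and is counted once within a known volume.

After five weeks of cuprizone, callosal astrocytes are reactive and enlarged. S100B is soluble, but paraformaldehyde perfusion retains it well, and it generally continues to label reactive cell bodies. Some weakly stained cells may be missed, which is tolerable for an approximate density. Substituting GFAP would emphasise tangled processes and make assignment to individual nuclei harder.

The main source of false positives is the oligodendrocyte lineage, which can express S100B and includes precursors accumulating at this stage. The SOX10 exclusion already removes these cells. Microglia are also abundant and may contain ingested material, but scattered inclusions are unlikely to resemble a filled S100B-positive soma around a DAPI-stained nucleus. Iba1 would therefore change the estimate little. Proteolipid protein would describe myelin loss, which is well established for this strain, dose and duration, without improving the count.

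Sectioning then cuts some cells, and mounting compresses the tissue. The optical disector avoids favouring enlarged cells, while the shrinkage correction restores the reference volume. Sections of 30 µm are ordinarily thin enough for antibody penetration and thick enough for a modest disector with guard zones. Crowded nuclei could mislead the software, but blinded manual counts test exactly that. Finally, although the lesion varies along the callosum, sampling is matched to the modelled voxel, and eight animals are sufficient for an approximate mean.

Run the staining and counting plan as written. There is good reason for confidence that it will give an astrocyte density accurate enough for the diffusion model.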